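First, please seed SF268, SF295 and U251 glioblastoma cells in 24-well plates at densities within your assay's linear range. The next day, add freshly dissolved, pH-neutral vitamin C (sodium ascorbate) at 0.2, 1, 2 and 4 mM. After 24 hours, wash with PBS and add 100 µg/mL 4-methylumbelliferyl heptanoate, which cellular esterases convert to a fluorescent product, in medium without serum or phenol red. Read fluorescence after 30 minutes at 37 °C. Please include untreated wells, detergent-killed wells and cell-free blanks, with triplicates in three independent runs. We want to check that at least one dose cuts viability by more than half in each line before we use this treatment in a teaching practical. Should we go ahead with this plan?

Millimolar ascorbate kills cultured cells mainly by generating hydrogen peroxide in the medium. Pyruvate and cellular catalase remove peroxide, so potency varies with medium and cell density. The doses cover a twentyfold range and reach a level that commonly kills glioblastoma cells. If a line nevertheless resists under these conditions, that is exactly what the check needs to reveal before the practical.

Some ascorbate will remain after washing. If a tenth carried over from the highest dose, the assay would contain 0.4 mM, enough to matter for a dye that reports chemical reduction. This substrate instead reports ester hydrolysis, which ascorbate does not appreciably drive. Another 30 minutes at that concentration also adds little to a 24-hour exposure. The product's fluorescence depends on pH, but neutral ascorbate followed by a wash and the same fresh medium should leave all wells closely matched.

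Dead cells can retain some esterase activity, and the substrate slowly hydrolyses by itself. Washing removes most released enzyme and serum esterases, the blanks measure spontaneous hydrolysis, and the detergent-killed wells give an approximate floor. Even if dead cells kept a tenth of their signal, a well with 80% killing would read as 28% viable, still comfortably below half. The error would also understate killing, so it would not make an ineffective treatment look successful.

The wash might remove a few living cells, and slowed growth will lower the signal alongside death. Untreated wells receive the same wash, however, and an extra loss of a tenth could not mimic a halving. Growth arrest alone would only about halve the signal even in cells that double daily, so a fall well beyond half would indicate real cell loss. Seeding within the linear range and repeating triplicates in three runs should resolve an effect that large.

None of these effects is likely to change the answer to the question being asked, and confidence in the design is high. Go ahead as planned.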